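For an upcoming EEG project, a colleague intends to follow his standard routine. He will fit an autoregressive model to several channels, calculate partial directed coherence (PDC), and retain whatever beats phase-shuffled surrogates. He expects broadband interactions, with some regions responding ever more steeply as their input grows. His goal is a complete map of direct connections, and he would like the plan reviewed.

Curved responses can make PDC draw connections that don't exist. In a simulated network of five channels, two quadratic outputs from a single source produce many, and phase shuffling doesn't screen them out. Partial mutual information on mixed embedding (PMIME) remains close to correct there.

He should run PMIME and compare its nonzero links with his map. Because the evidence differs between labs and may not carry over, he should score both methods on linear and quadratic simulations resembling his EEG. If PDC keeps inventing links while PMIME holds up, he should use PMIME.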